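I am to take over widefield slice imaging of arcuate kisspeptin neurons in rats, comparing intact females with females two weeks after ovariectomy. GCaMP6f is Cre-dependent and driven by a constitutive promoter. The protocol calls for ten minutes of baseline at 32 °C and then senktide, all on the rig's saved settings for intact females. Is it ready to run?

My first thought is that ovariectomy turns up the kisspeptin gene, but that gene's promoter isn't driving the indicator, so I can leave that aside.

I'm less easy about measuring one physiological state with a range chosen for another. A sensor reports on its cell even when nothing is happening. If a treatment shifts that resting condition, equal amounts of sensor can give unequal light. Should my ovariectomized slices start brighter, their senktide peaks could hit the camera's ceiling, and I would underestimate the response.

In mice, these neurons can be several times brighter at rest after gonadectomy, with no evident increase in indicator protein or event frequency. Altered calcium handling is a possible reason. For rats I have only a suspicion, so I'll test it.

Before the main series, I'll image pilot slices from both groups at one nonsaturating setting, compare background-subtracted fluorescence between events, and apply my highest senktide dose. If one setting keeps every peak on scale and intact events clear of noise, I'll use it. Otherwise I'll fix exposure and gain, match baselines by changing the illumination, and log the measured power for each slice.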